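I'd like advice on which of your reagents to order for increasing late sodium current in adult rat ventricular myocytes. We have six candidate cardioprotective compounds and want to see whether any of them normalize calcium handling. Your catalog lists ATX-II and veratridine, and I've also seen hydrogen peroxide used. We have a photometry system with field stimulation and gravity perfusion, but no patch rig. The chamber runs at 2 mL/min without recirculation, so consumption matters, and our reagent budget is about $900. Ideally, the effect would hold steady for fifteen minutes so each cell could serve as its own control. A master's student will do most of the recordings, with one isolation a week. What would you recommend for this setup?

I'd order ATX-II. It is the more selective way to increase late sodium current, and it works at concentrations low enough to make your flow rate manageable. At 10 nM, a twenty-minute run uses 40 mL, or about 2 µg, so 100 µg covers roughly fifty runs before priming losses. Check the current price against your planned cell numbers, and reserve some money for ranolazine as a positive control.

For the first experiments:

- Freeze single-use aliquots in low-binding tubes. Include 0.1% BSA in the stock to limit adsorption, and keep the tubing short.
- Try 1, 3 and 10 nM while pacing at 1 Hz, going higher only if needed. Choose the lowest concentration that reliably raises diastolic calcium or transient amplitude without sustained waves.
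- Record three minutes of baseline, apply ATX-II until the response plateaus, usually within five to ten minutes, then add the candidate with ATX-II still present.
- Confirm that 10 µM ranolazine reduces the response before screening.

Don't assume the effect will hold for fifteen minutes, because sodium can keep accumulating. Run ATX-II plus vehicle time controls from every isolation, and illuminate intermittently to limit bleaching. If drift is substantial, compare separate pretreated and untreated cells at a fixed time. Have the student rotate compounds across weeks so each is tested in several hearts.

Veratridine is the better choice if the ATX-II you need exceeds your budget. It is much cheaper per experiment, but paced cells gain sodium with every beat, so micromolar doses can tip them into irreversible overload. Start near 20 nM and count extra transients between stimuli. That can be enough in mouse cells at 1 Hz, but rat cells may differ, so step up if they stay regular and down if they head toward hypercontracture. You could screen with it and confirm hits with a small vial of ATX-II. I'd skip peroxide, which affects many calcium handling proteins and causes progressive injury.

Finally, test any hits alone, since a calcium channel blocker could also look protective. Showing that they inhibit late sodium current itself would require a collaborator's patch rig.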